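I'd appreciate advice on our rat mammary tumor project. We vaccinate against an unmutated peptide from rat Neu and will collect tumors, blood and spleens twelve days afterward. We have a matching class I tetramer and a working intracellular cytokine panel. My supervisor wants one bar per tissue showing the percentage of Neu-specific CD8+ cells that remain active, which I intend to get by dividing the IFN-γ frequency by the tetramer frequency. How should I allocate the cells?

Split each sample between both assays, but drop that bar. Newly primed, self-reactive tumor cells of the CD8+ lineage may fail to bind tetramer yet respond to strong peptide, inflating your percentage.

Plot both background-subtracted frequencies. If tetramer divided by IFN-γ is below one in tumors and around one in blood, suspect missed cells. This needs checking in rats, since the evidence comes from one mouse model.

To judge activity, compare IFN-γ brightness, TNF-α and CD107a among responders against spleen. Also run tenfold peptide dilutions, normalized to each sample's top-dose plateau. Weaker mid-dose responses indicate lower avidity.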